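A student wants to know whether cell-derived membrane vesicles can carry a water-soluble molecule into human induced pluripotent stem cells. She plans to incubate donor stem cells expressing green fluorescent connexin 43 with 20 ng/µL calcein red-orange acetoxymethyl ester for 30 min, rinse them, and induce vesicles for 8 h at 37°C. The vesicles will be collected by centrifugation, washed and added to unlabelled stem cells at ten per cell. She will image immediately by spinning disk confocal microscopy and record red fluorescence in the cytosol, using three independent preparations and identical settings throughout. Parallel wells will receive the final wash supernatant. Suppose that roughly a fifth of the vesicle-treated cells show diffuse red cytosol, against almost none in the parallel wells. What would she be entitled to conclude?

The first thing I'd consider is whether the red signal could be the recipients' own autofluorescence. It would have to appear in a fifth of the treated cells and almost none of the same cells given wash supernatant, at identical settings. Cellular autofluorescence is generally weak in the red, and immediate imaging leaves little time for a stress response to increase it, so her control deals with this well.

Next is whether the cargo is really water-soluble. Acetoxymethyl ester loading was developed for living cells, and relies on esterases to convert a permeant precursor and an intact membrane to retain the product. Isolated vesicles might be less dependable on both counts, and the red-orange ester is fluorescent even before cleavage, so leftover ester could mimic delivery. However, she loads living donors, rinses them, and then allows eight hours at 37°C before washing again. The vesicles therefore inherit cytosol in which the dye should be largely hydrolysed. A substantial ester reservoir would have to survive all that while releasing almost nothing into the final wash, which is unlikely. Leakage of hydrolysed dye would mainly weaken the signal, since it enters cells poorly from the medium.

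Detached donor cells could also pellet with the vesicles and look like red recipients. But they would be rounded, newly settled and marked with green connexin, so they should be easy to distinguish from the attached recipients in her confocal images.

She would be entitled to conclude that the vesicle preparation delivers a small, water-soluble dye into the cytosol of roughly a fifth of the stem cells under these conditions. Diffuse fluorescence within confocal sections supports cytosolic entry, since bound or endocytosed vesicles would look punctate. The experiment leaves the route open, so attributing delivery to connexin 43 channels would take a channel blocker or connexin-deficient vesicles.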